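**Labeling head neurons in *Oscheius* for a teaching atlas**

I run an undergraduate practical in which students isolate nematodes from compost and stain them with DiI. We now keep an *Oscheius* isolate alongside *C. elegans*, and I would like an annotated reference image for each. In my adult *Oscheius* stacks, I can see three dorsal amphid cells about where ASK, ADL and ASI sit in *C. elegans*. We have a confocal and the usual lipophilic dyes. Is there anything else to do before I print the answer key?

**Best answer**

Yes, trace the axons. Staining tells you which cells admit dye, and that property can change during evolution without altering the look of the group. In *Pristionchus pacificus*, for instance, the three dorsal cells are probably ADF, ASK and ADL, because ADF takes up DiI and ASI does not. A key copied from *C. elegans* would look convincing and miss all three. I cannot tell you which order your isolate has, but you can work it out.

1. Establish one cell independently of its place in the row. ADL is the best choice. In both reference species, its axon goes laterally into the nerve ring and sends branches dorsally and ventrally, while the other amphid axons travel through the commissure. Check left and right in several adults.
2. Work outward from that cell. One stained neighbor on each side is consistent with ASK, ADL, ASI. Two stained neighbors ahead of it suggest ADF, ASK, ADL. Use transmitted light to look for unstained cells between them.
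3. Run DiO too, and record it separately. The dyes are not always interchangeable. DiO is restricted to ADL and ASJ in *P. pacificus*, though yours may behave differently.
4. Add any cell markers validated in your species. A borrowed promoter is insufficient, because orthologs can be expressed in different neurons.
5. Finish with the endings. If the foremost cell is ADF, a reasonable expectation from *P. pacificus* is a pair of cilia rising from an enlarged base. Locate it in your own trial images. Do not let cilium number overrule the axon, as ADL itself has two in one reference species and one in the other. Channel position is also unreliable.

Print the names as proposed adult homologies, without implying shared functions. If the axons are too faint to follow, "dorsal cells 1, 2 and 3" is an accurate answer key.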